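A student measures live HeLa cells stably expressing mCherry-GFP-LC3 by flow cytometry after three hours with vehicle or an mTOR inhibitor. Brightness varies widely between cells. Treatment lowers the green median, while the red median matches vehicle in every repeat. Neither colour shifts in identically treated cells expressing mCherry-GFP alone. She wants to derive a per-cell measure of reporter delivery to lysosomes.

Let a cell contain N reporter molecules, with fraction q in acidic compartments. Green intensity is aN(1 − q) and red is bN, where a and b are brightness constants. Division gives (a/b)(1 − q), eliminating N. That conceals flux when degradation reduces N, lowering both colours. Here red is unchanged, so division simply removes expression differences.

She should therefore use ordinary per-cell GFP/mCherry and divide the treated median by the vehicle median. Values below one indicate increased delivery. Laboratories differ on mCherry's stability, so she should recheck it for longer exposures.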